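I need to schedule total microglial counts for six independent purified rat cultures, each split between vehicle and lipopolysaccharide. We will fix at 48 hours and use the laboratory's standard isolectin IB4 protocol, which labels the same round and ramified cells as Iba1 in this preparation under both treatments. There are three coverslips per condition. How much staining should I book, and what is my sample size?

I am totalling a target that changes form, using one reagent. If a form escapes recognition, its members seem not to exist. On blots of the enzyme PTEN, for instance, one oxidized form largely eludes a common antibody, probably because its binding site is masked.

The equivalent for me would be missing ramified cells, which would depress the vehicle counts. That requires unequal detection of the two shapes, and our protocol picks up both.

In mixed cortical cultures I would need Iba1 or CD11b for totals, since IB4 can show only the round cells there. Matching Iba1 is the condition for using it alone, and we meet it. I'll book lectin staining for 36 coverslips, process sisters together, count ten random fields on each, and analyse six pairs of culture means.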